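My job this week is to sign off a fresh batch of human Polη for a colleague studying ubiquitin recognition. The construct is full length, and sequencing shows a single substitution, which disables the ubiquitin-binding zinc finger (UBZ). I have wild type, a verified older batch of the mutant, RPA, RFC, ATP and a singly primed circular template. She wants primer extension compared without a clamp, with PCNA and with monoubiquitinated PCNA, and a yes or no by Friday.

The first thing to settle is which binding motifs this protein still has, because that fixes the prediction. Polη lacking all three PCNA-interacting (PIP) boxes is inhibited by either loaded clamp, apparently because loading obstructs the primer end, and an intact UBZ cannot rescue it. Here the only change is in the UBZ. PIP1 and PIP3, the internal boxes that overcome the obstacle, are both present, as is PIP2. I can use the ordinary expectation that PCNA will stimulate and ubiquitin will add nothing further.

My steps are these.

1. I'll start with 1 nM polymerase, 1.3 nM template, 360 nM RPA and 10 nM RFC, with ATP, dNTPs, 50 mM NaCl and 10 mM magnesium chloride. Clamp reactions get 20 nM trimer. Everything runs for 10 minutes at 30°C.

2. I'll run the new batch, the older batch and wild type under all three conditions, in replicate, and separate the products on a denaturing gel.

3. In each lane I'll measure the fraction of primers extended past one fixed length. I'll divide the clamp values by the no-clamp value for the same protein.

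4. I'll judge catalytic activity by comparing the no-clamp lanes of the new and older batches.

5. I'll confirm that wild type rises with PCNA and rises further with the ubiquitinated form. That shows that loading works and that the assay has room to reveal an extra gain. If the signal is saturated, I'll shorten the incubation.

6. I'll pass the batch if basal activity is normal and both clamp ratios are above one and similar to each other. These patterns are only qualitative, so replicates of the verified batch will define "similar."

A clear extra gain with ubiquitin would make me check for wild-type contamination. A fall with PCNA would be a real warning for this construct, and I would hold the batch and check its identity.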